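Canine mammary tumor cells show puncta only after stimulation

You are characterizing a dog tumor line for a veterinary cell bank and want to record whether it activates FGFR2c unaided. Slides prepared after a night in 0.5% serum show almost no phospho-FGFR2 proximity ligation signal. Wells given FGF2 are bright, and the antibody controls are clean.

Starvation may have suppressed the cells' FGF2, which would silence an autocrine loop yet spare the response to added ligand. Repeat in 10% serum, with and without an FGFR inhibitor, beside wells starved for 16 hours. Stain unstimulated cells for FGF2 under both conditions. If ligand and inhibitor-sensitive puncta drop together on starvation, suspect a hidden loop and confirm it by FGF2 knockdown. The evidence comes from limited human work and reports conflict, with some FGF loops needing no serum, so make this comparison before labeling your line.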